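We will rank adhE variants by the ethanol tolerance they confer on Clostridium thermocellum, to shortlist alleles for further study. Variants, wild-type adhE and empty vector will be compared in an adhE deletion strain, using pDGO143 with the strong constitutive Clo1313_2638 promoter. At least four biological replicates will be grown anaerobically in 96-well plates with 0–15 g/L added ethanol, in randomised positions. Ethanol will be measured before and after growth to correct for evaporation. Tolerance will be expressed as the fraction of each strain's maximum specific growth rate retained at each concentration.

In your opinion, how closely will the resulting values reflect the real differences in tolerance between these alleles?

The feature most worth weighing is expression from a strong plasmid promoter, since excess AdhE could burden cells or compensate for a partly impaired enzyme. To upset the ranking, it would have to affect the alleles very differently. All share the same vector, promoter and host, and native AdhE is itself abundant, so strong expression is a reasonable setting for the comparison. Differences in cofactor preference or loss of activity will persist at high expression, and the deletion background prevents chromosomal AdhE from masking them.

Expressing growth as a fraction of each strain's own maximum largely removes baseline differences, including plasmid burden. Evaporation is appreciable at thermophilic temperatures, but measuring ethanol before and after growth and randomising positions addresses it. Wild-type adhE and empty vector show whether a variant behaves like the normal enzyme or like a null.

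The values should closely reflect real differences in tolerance over 0–15 g/L and provide a sound shortlist, with alleles that differ by less than the replicate scatter treated as ties.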